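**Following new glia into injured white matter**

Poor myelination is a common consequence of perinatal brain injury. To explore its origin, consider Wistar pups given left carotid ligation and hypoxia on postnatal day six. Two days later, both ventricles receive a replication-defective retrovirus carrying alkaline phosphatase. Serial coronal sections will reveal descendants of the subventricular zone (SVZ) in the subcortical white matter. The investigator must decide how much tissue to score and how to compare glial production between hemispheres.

Yield follows the population available for infection. A conventional retrovirus marks only cells that it can reach and that are dividing near the time of delivery. In the SVZ these are chiefly progenitors, many of which die soon after hypoxia-ischemia. This probably explains why the injured hemisphere contains fewer labeled cells even though its rare, resistant stem cells are expanding. Planning around stem cell expansion therefore leads to undersampling.

Begin with a pilot collected 48 hours after injection, before most marked cells leave the SVZ. Define R as the injured count divided by the contralateral count, and prepare approximately 1/R times as much injured tissue to classify equal numbers. Add littermates given hypoxia without ligation to test the contralateral baseline.

Determine R again when the experiment ends. A ratio that starts low suggests a shortage of founders or very early death. One that falls further suggests that their descendants survive or multiply poorly. Counts of dividing SVZ cells on the day of injection, followed by apoptosis staining, help distinguish these explanations.

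Leave about three weeks for maturation, then identify astrocytes with GFAP and oligodendrocytes with GST-pi. Tally weakly stained and double-negative cells separately, since they may not have matured. Present every category as both a number and a fraction of the hemisphere's labeled cells. The two are related as follows:

Count ratio = R × (injured fraction / contralateral fraction).

Here R must come from the same region and age as the fractions. A tripled astrocyte share, for example, represents additional labeled astrocytes only when R exceeds one third. Even then, selective death of founders or progeny must be considered before inferring altered fate.

The deficit is documented only in small groups under one injury and injection schedule, so measure its size locally. Later injection, labeling before injury, milder damage, adult animals or vectors that infect nondividing cells may give different outcomes.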